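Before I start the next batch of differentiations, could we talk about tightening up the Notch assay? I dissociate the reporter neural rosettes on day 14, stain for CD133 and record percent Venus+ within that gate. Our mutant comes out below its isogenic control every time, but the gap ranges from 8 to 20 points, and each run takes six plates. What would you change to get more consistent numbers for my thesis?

I'd change the readout first. A mutant that's lower every time is already a reproducible result, and percent positive can exaggerate variation when a threshold cuts through a continuous signal like Notch activity. Reanalyze your existing runs using median Venus intensity in live CD133+ singlets, subtract reporter-negative background, and calculate the mutant/control ratio for each. If Venus is clearly bimodal, keep the percentage. Settle on the measure before the next batch.

At the bench, density is the likeliest source of variation because Notch depends on cell contact. Seed counted cells, differentiate both lines side by side with the same reagent lots, and harvest at a fixed interval after feeding. Time the dissociation, keep cells cold afterward, and use beads to match cytometer settings. Record CD133+ frequency and photograph the rosettes too, since a gap that tracks either suggests differences in differentiation.

Include a control well given 10 µM DAPT for the last 48 hours to show how much signal depends on Notch, bearing in mind that it can shrink the CD133+ population.

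If those six plates are mostly technical replicates, cut to two or three wells per line and run more independent differentiations. For the thesis, plot paired results with the mean effect and confidence interval. HES5 qPCR on sorted cells or a second clone would add more than a tighter gap would.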